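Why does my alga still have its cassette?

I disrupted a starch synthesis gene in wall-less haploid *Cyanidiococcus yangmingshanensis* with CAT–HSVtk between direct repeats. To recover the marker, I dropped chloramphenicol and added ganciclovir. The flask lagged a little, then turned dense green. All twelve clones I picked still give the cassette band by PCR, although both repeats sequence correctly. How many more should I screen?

Change the drug before you pick any more. Ganciclovir works in *Galdieria partita*, but it only slightly inhibits *Cyanidiococcus* expressing CAT–HSVtk, for reasons that remain unknown. Your green flask is probably full of cassette carriers that kept dividing and swamped the rare recombinants.

Start again in acidic MA medium with no chloramphenicol and 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU, sold as floxuridine). Check the bottle, because 5-fluorouracil and 5-fluoroorotic acid are different compounds. HSVtk turns 5-FdU into 5-FdUMP, which kills by blocking thymidylate synthase.

Grow your mutant and wild type, each with and without drug. The dose comes from a single haploid background, so include 5 and 20 µg/mL as well. At day 7, choose a dose at which most mutant cells are dead and wild type survives.

Keep that dead-looking flask in the incubator, since recombinants should grow out at about day 21. Then isolate clones, run PCR with flanking and cassette-specific primers, and confirm that chloramphenicol sensitivity is back. An HSVtk mutant could survive with the cassette still in place.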